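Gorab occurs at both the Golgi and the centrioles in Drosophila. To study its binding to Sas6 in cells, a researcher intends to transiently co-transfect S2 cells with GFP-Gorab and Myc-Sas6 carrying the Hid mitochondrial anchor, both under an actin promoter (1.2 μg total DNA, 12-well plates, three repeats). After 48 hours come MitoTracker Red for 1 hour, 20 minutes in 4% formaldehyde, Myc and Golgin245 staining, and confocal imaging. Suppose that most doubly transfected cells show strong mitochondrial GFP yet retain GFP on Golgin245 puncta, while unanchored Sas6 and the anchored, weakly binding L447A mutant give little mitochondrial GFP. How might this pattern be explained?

A mitochondrial bait captures whatever prey is available to it, so the first consideration is supply. Actin-driven GFP-Gorab probably exceeds the normal level, and anchored Sas6 could collect the surplus while Golgi sites stay occupied. This is quite likely, and it would matter for a claim that Sas6 can strip endogenous Gorab from the Golgi. It does not weaken the evidence for binding, because surplus Gorab still needs a reason to accumulate on mitochondria.

The materials could also contribute signal. MitoTracker Red might leak into the green channel, formaldehyde can add autofluorescence, and the Hid anchor loads the outer membrane with protein and might cluster mitochondria near Golgi stacks. The anchor lacks Hid's N-terminal death-promoting motif, so apoptosis is not expected from it. To explain the result, any of these effects would have to be strong with wild-type Sas6 and nearly absent with L447A, which shares the anchor, dye, fixation and antibodies. Provided that the mutant reaches mitochondria at a similar level, which the Myc stain will show, that is implausible. The same comparison argues against formaldehyde simply trapping nearby GFP-Gorab.

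The pattern is best explained by specific recruitment of part of the Gorab pool to Sas6, through an interaction that depends on L447, while another part remains at the Golgi through its own targeting interactions. Gorab partitions between the two according to their abundance and affinities, so emptying of the Golgi is not required for a positive result. Unanchored Sas6 shows that the bait's location sets the destination, and L447A shows that its binding surface matters. The experiment supports Gorab–Sas6 association in cells as planned, without implying that one Gorab molecule binds both sites at once or that Sas6 would deplete the Golgi at native expression levels.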